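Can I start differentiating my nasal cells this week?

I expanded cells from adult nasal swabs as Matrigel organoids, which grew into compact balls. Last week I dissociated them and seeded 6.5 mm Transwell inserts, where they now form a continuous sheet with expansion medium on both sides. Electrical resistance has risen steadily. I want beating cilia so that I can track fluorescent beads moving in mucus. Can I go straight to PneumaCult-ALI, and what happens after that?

Confirm that each sheet is fully confluent, then expose its top to air and put differentiation medium underneath. You can make that change directly.

The compact balls would have mattered if you were differentiating them intact in Matrigel. There, the ciliated surface faces inward, and solid nasal organoids often show very little beating, probably because the cilia have nowhere to extend. About four days in Advanced DMEM/F-12 without growth factors is used to hollow them out beforehand. Your cells are now a monolayer with a free upper surface, so there is no lumen to open.

1. Inspect every membrane out to its rim. Give inserts with gaps more time in expansion medium.
2. Prepare complete PneumaCult-ALI, including its supplements, heparin and hydrocortisone, according to the supplier's instructions.
3. Empty both chambers. Add 0.5 mL to the lower chamber only.
4. Replace that medium every other day. If liquid keeps flooding the top, look for damage to the sheet.
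5. Once mucus accumulates, usually after about two weeks, rinse the surface gently with warm PBS roughly weekly.
6. Watch for beating from the second or third week, and allow about four weeks for maturation.
7. Score randomly chosen fields, because picking lively patches conceals poor differentiation. Stain a spare insert for acetylated tubulin, or compare FOXJ1 and SNTN expression with that of expanding cells.
8. Track your beads at a fixed culture age, temperature and interval after rinsing.

Experience with the hollowing step is mixed between labs, and donors also differ on inserts, so check ciliation in your own cultures before scaling up. Keep the whole bead experiment on Transwells as well. Three-dimensional nasal cultures retain more basal cells, so the two formats cannot stand in for each other.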